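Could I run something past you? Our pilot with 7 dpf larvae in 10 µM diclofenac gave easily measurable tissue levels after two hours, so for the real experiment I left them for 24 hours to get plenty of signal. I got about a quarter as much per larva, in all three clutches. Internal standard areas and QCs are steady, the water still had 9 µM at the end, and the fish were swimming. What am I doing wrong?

Probably nothing. The likeliest explanation is that the larvae are metabolizing the diclofenac. By 7 dpf they have a working liver and can hydroxylate, conjugate and excrete it. If that capacity increases during exposure, the parent drug peaks early and then falls, even in a constant bath. Your steady internal standard and QCs argue against an analytical problem, the 9 µM rules out meaningful depletion, and three clutches agreeing suggests real biology.

This decline doesn't happen with every drug or in every lab, so check it with a time course at 1, 2, 4, 8 and 24 hours, with one pool of 10 to 20 larvae per clutch at each point. Look for hydroxydiclofenac, the acyl glucuronide and the taurine conjugate in both larvae and water, since much may be excreted. A rising ratio of metabolites to parent would support metabolism, and reinjecting your leftover extracts could give you a first look. Keep new samples cold and mildly acidified, because the acyl glucuronide can revert to diclofenac.

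Two other things are worth checking in the same experiment. Your larvae were a day older at collection, so include a two hour exposure ending alongside the 24 hour group. If that also comes out low, age matters more than exposure length, and you should stagger dosing to collect everyone together. Also measure the bath pH at both ends, because diclofenac is a weak acid and uptake drops as pH rises. If it drifts or differs from the pilot, buffer with 10 mM HEPES at the pilot's pH.

If you can't measure metabolites, move larvae exposed for 2 and 24 hours into clean water and follow the parent for a few hours. Faster fractional loss in the 24 hour group points to increased clearance.

If you simply need plenty of signal, go back to two hours, with quick, consistently timed cold washes. If your biology needs 24 hours, keep it, pool more larvae if necessary, and report the time course, because the final value alone understates their earlier exposure.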